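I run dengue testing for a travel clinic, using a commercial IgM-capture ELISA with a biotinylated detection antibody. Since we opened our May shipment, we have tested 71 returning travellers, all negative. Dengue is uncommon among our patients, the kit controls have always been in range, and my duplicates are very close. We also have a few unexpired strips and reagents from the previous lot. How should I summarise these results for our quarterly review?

A pale well arises either when the patient lacks dengue IgM or when the antigen or detection antibody fails to reveal it. Your kit controls may be unable to tell these apart. If they are biotinylated IgM, they bind the plate and streptavidin directly and develop colour either way. Close duplicates and few expected cases cannot settle the matter, so list the 71 results as unverified for now.

First, run 8 to 10 independently characterised sera, covering negative, weak and strong dengue IgM, on the May lot and your leftover lot side by side. If only the May lot misses positives, stop using it and notify the manufacturer.

Next, retest the travellers on a lot that works, with a confirmed weak dengue IgM serum and a negative serum in the same run. This is the step that matters most: a traveller's negative counts only if that weak serum reads positive. A strong serum could conceal a partial loss of sensitivity. Summarise the retested results, and keep both sera in all future runs.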